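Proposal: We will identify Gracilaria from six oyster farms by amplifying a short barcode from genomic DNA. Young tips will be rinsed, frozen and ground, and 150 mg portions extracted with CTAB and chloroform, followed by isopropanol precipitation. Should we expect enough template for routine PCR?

Review: A lengthy purification of gel-rich tissue invites the question of whether it costs more than it gains. Slow procedures can sacrifice a molecule that the sample's own enzymes attack quickly. That is probably part of why agar-producing reds give at least four times as much RNA with rapid guanidine lysis and a silica column as with CTAB and lithium chloride.

That penalty, however, concerns RNA, and the applicants want DNA. RNases leave DNA alone, the EDTA in CTAB buffer restrains DNases, and there is no lithium chloride step in which to lose material. A barcode reaction also needs only nanograms. I would expect sufficient template, and I recommend the CTAB extraction as proposed.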